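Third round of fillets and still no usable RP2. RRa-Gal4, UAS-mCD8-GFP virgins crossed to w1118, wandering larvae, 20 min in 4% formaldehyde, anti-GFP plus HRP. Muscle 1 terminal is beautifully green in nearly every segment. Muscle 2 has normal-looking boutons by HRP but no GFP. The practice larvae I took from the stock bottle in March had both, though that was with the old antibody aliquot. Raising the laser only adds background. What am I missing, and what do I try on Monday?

My best bet is that the outcross has left too little expression in RP2. If your stock is homozygous, the March larvae had two copies of both driver and reporter, and these have one of each. By third instar, one copy can label essentially only aCC, with two needed to see RP2. This doesn't hold in every lab, so check it in your stock. The bright aCC terminal on muscle 1 shows that your antibody and fixation work. Muscle 2 also has a Ib input that RRa doesn't label, so normal HRP staining doesn't tell you much about RP2.

On Monday, I would try the following:

1. Look at live cords from stock and outcross larvae at the same settings. Fewer or dimmer RP2 cell bodies in the outcross would point to dosage before you stain anything.
2. Fillet five or six of each and stain them in one tube with the current antibody, clipping one group to tell them apart. If only the stock shows RP2, you have your answer. If neither does, try fresh antibody overnight at 4°C, since a weak aliquot could lose only the faint terminals. If the cell bodies are missing too, suspect the stock and get a fresh copy.
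3. Add anti-Dlg if you have a spare channel, and look for small, weakly Dlg-positive Is boutons on muscle 2. If they are there without GFP, it's a labeling problem. If they are absent, check for dissection damage, since muscles 1 and 2 lie close to the dorsal cut. Opening a few larvae ventrally spares those muscles.

If dosage is the cause and you only need to see RP2, use stock larvae. If you need a cross, bring the driver-GFP chromosome in from both parents, for controls too. You could also cross to a stronger reporter such as 10XUAS-IVS-myr::GFP instead of w1118, and raise the larvae at 27 to 29°C with matched controls, but stain a pilot batch first, since neither is sure to replace the second copy.

Should RP2 remain unreliable, switch to an Is driver such as R27E09-Gal4. It also labels the ventral Is neuron, but any Is terminal on muscle 2 will be RP2.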